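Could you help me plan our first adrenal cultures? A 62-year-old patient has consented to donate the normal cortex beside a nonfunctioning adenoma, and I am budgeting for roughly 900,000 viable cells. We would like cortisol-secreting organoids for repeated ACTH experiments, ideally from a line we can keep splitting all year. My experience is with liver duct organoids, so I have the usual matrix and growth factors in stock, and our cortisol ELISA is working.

Build the experiment around free-floating cultures, and keep your matrix for the liver work. Duct progenitors can grow into organoids singly, whereas adult cortical cells proliferate modestly and need to assemble themselves. That is probably why Matrigel domes give adherent growth and cost you most of the cells at passaging.

A year-long line is unrealistic. Expect useful expansion until about passage three, however good the organoids look later, and seed all the wells you can at the outset.

Before surgery, treat two 24-well plates with 1.6% Pluronic F-127 in PBS for two hours at room temperature, followed by two PBS washes. Prepare advanced DMEM/F-12 containing B27, GlutaMAX, HEPES, antimicrobials, N-acetylcysteine (1.25 mM), nicotinamide (10 mM), A83-01 (500 nM) and Y-27632 (5 µM). Complete it with R-spondin1 at 500 ng/mL, WNT3A at 200 ng/mL, FGF10 at 100 ng/mL, EGF and FGF2 at 50 ng/mL each, and FGF7 at 25 ng/mL.

When the tissue arrives, mince it and give it 30 minutes at 37°C in 1,000 U/mL collagenase I. Quench with 10% serum, pass it through a 70 µm mesh and resuspend straight into medium. At 30,000 cells each, you should fill about 30 wells.

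Exchange the medium at three-day intervals, saving the aggregates. Organoids should be floating within seven days, and any spreading on the bottom points to the coating. Whenever you passage, use the ratio of recovered to seeded cells to decide how far and when to split.

Before your main experiments, verify abundant lipid droplets and an ACTH-induced cortisol rise. Cells positive for NR5A1 and CYP11B1 should dominate, with SULT2A1 uncommon and CHGA nearly absent. Treat this as a fasciculata-like model lacking zones and medulla.

Experience with these cultures is still narrow. Should you later need a gel, try it on surplus cells and compare their recovery after a split with that of floating wells.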